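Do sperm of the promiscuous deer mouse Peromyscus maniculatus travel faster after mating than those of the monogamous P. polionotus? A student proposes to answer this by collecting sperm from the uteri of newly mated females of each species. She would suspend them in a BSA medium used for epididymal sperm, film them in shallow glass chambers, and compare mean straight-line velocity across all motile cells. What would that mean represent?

A sperm held by its head contributes almost zero straight-line velocity. If a fraction f is held and the rest swim at mean velocity v, then

measured mean ≈ (1 − f) × v.

The ratio between species is therefore their true speed ratio multiplied by (1 − f₁)/(1 − f₂). Equally fast species would seem to differ twofold if half of one sample were held and none of the other, whatever made the cells stick.

In laboratory mice, f on glass is small for epididymal sperm, but most fresh uterine sperm attach despite BSA. Either deer mouse might do likewise. Deleting held cells gives v only for those that stayed free, so the aim is to make f small.

Coat slides and coverslips with 0.5% (w/v) agarose in purified water and dry overnight. As some attachment could persist, split a fresh uterine sample from each species between coated and usual chambers, both about 20 µm deep. Estimate f from about 200 motile cells apiece, and confirm matching tail vigour.

The student should compare velocities on one surface giving low f in both species, and report f with them.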